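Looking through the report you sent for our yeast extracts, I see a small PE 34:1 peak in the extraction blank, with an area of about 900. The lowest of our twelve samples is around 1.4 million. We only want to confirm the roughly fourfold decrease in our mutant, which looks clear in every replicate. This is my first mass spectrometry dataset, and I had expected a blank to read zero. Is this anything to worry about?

No, this is nothing to worry about. The blank is about 0.06% of your lowest sample, or roughly 1,500 times smaller, so it has no meaningful effect on a fourfold decrease.

Blanks rarely read zero, because the instrument picks up tiny traces from solvents, glassware and previous injections. A common requirement is for samples to be at least five to ten times above the blank, which yours easily meet.

You don't need to subtract it or repeat anything. Go ahead with your comparison, using values normalised to the internal standard and amount of yeast where available, and show the individual replicates. In your methods, you can write that the PE 34:1 signal in the extraction blank was below 0.1% of the lowest sample.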